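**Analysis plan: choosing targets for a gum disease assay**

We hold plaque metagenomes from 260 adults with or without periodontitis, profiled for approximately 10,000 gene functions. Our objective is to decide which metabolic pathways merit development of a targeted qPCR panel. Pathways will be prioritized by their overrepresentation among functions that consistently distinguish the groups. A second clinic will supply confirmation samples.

Enrichment analysis cannot recover pathways whose members were lost during selection. We will therefore rank functions by averaged Gini importance, since SHAP can shrink a unanimous set to nothing without any warning from accuracy.

**Selection.** Each of ten train/test splits will contribute 20 forests with distinct seeds and validation subsets. Their mean normalized importances will be sorted and truncated at the knee, defined as the greatest distance below the line connecting the endpoints. Survivors will be refitted for a maximum of five rounds.

**Choice of round.** We will favor the highest median AUC but review earlier rounds if few unanimous functions remain, because readily separable groups stay separable after informative functions are removed. This choice will be fixed before pathways are examined.

**Enrichment.** The unanimous set will be tested against all profiled functions, with the eight-of-ten set as a sensitivity analysis.

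**Verification.** Because findings vary between laboratories, we will compare Gini and SHAP retention frequencies using shared splits. Assay development will await the second clinic's confirmation, as stable selection does not prove relevance.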